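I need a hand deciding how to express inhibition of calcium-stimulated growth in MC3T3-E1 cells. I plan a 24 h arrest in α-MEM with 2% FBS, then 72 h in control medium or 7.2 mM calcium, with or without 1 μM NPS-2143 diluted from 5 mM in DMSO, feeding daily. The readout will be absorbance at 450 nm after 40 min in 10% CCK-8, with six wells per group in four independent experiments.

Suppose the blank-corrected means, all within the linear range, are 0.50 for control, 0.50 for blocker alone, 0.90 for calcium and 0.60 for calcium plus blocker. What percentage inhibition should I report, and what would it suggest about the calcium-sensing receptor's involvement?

Report 75% inhibition of the calcium-stimulated increase in CCK-8 signal. This suggests that the calcium-sensing receptor mediates a large part of the growth response.

Calcium raises the signal by 0.90 − 0.50 = 0.40 without the blocker, and by 0.60 − 0.50 = 0.10 with it. Inhibition is therefore 100 × (1 − 0.10/0.40) = 75%. Comparing 0.60 directly with 0.90 gives 33%, but that includes the basal signal, which the added calcium did not produce. Calculate the percentage within each experiment from its six-well means, then report the mean and confidence interval with n = 4. Test the calcium-by-blocker interaction in a two-way analysis with experiment as a block.

Could the DMSO account for the drop? Diluting 5 mM to 1 μM leaves only 0.02%, well below the roughly 0.1% that cultured cells routinely tolerate. The blocker-alone wells also contain that DMSO and match the control, so neither solvent nor general toxicity is a plausible explanation.

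NPS-2143 is a negative allosteric modulator of the receptor, and 1 μM is a usual working concentration. High calcium can partly overcome it, so the remaining 25% need not represent a separate pathway. Since CCK-8 reads viable cells through their metabolic activity, suitable wording would be: “NPS-2143 inhibited the calcium-stimulated increase in viable-cell signal by 75% without affecting the basal signal, supporting involvement of the calcium-sensing receptor.”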